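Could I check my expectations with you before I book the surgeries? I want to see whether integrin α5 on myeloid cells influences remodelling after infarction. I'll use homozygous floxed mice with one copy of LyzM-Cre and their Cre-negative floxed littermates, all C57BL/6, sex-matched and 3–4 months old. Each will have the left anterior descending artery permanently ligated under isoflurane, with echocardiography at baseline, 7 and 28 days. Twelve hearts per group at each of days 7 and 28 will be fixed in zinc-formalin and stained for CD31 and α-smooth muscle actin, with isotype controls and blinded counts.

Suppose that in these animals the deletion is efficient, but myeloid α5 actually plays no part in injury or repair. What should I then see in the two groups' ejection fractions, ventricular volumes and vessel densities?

If α5 does nothing here, the remaining difference is that only your knockouts carry Cre. Could that matter? The familiar Cre cardiotoxicity comes from strong expression in cardiomyocytes, whereas LyzM-Cre acts mainly in myeloid cells. The insertion disrupts one Lyz2 allele, but you keep the other, and heterozygotes have essentially normal myeloid populations. Any effect should be small beside the variation in infarct size among twelve mice, and littermates take care of background.

So I'd expect matching baselines, then reduced ejection fractions and enlarged volumes by day 7, with further dilation by day 28. CD31-positive microvessels and actin-coated vessels should follow the same course in both genotypes. The groups should be indistinguishable, apart from sampling scatter.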